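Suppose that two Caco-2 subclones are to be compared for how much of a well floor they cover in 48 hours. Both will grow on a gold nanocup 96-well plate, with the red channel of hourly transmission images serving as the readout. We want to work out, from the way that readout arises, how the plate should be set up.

A hasty run on lightly seeded bare gold could make both subclones look like poor growers. The sensor responds only near its surface, so the readout needs plenty of attached cells. Therefore seed 20,000 per well, as 5,000–10,000 give sparse signals. Next, improve attachment with 100 µg/mL polyethyleneimine (PEI), washed twice with sterile water before seeding. It outperforms bare gold, poly-L-lysine and collagen IV, and its stronger signal probably reflects more cell material near the metal. Because outcomes vary between laboratories, include uncoated wells initially, and adopt PEI if healthy cells show higher coverage and signal.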